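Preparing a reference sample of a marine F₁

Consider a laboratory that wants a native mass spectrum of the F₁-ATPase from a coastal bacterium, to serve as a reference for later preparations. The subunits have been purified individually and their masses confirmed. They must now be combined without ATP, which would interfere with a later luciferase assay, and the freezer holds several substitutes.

Try ADP or ATPγS first. A substitute that supports αβ pairing need not support incorporation of the third pair, and AMP-PNP can yield only α₂β₂γε, nearly 30% lighter than the intended reference. Assemble a sample with each candidate beside a separate ATP control, retaining nucleotide and magnesium during measurement. Accept a candidate only if it gives a species at M(γε) + 3[M(α) + M(β)]. Reject it only if the control shows that species at identical settings. Findings vary among laboratories, so make this comparison for every new organism.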